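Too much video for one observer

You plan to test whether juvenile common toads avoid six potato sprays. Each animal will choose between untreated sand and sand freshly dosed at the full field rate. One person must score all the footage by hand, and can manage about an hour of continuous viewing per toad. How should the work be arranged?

The usual economy is to track just the first hour, which can make an avoided spray look neutral. Toads spend about half that hour on treated sand even when they spend a quarter or less of the day there.

Keep the duration and thin the scoring. One position every 15 or 60 minutes gives a group mean within about a percentage point of continuous tracking, though borderline effects can lose significance. Unless a full-day pilot has validated a shorter window, record for 24 hours, with infrared at night, and give your observer the spaced frames.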